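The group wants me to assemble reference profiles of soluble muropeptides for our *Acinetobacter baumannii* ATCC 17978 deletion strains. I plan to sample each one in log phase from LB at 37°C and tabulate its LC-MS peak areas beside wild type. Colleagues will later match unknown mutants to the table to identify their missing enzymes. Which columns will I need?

Two different deletions share one signature: anhydro-tetrapeptide climbs and anhydro-tripeptide drops without either the carboxypeptidase ElsL or the transpeptidase LdtAb. A table of those fragments alone would invite colleagues to mistake a cross-linking defect for failed trimming.

I need a column for UDP-MurNAc-tetrapeptide, which is abundant without ElsL and undetectable with only LdtAb gone, plus one for UDP-MurNAc-pentapeptide as a detection check. I will record both from every extract. Unknowns with the shift and the tetrapeptide precursor will be marked for carboxypeptidase testing, and those with only the shift will get a wall profile before any assignment.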